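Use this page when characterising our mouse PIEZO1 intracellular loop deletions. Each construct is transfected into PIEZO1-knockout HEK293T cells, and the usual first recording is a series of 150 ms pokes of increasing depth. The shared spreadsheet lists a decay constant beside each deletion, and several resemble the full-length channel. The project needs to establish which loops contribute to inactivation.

Make pressure clamp your primary assay, and include every deletion that poked normally.

1. Apply 500 ms near-saturating suction to cell-attached patches. During pokes, cellular relaxation probably deactivates channels, letting badly impaired mutants pass.
2. Calculate peak/end current, because a drop relative to full-length exposes sustained opening.
3. Test at −60 mmHg with and without a 500 ms, −20 mmHg prepulse, since inactivated channels resist reopening. Exclude a loop only if this response and decay both match full-length.
4. Poke and stretch a known slow mutant yourself, as evidence for this masking is mixed.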